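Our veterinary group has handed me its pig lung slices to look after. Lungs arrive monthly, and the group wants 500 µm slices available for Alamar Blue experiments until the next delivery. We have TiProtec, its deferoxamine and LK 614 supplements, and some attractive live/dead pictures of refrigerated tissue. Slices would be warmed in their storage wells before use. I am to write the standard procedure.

First I must split each animal's tissue between TiProtec with and without the two iron chelators, and compare metabolism after a full 28 days plus rewarming. In human lung slices handled this way, including them can leave only about a fifth of the activity otherwise retained. Even the human evidence is slim, and pigs may differ, so omission is my provisional choice until I have checked.

A two-week pilot could mislead me, because the formulations still behave alike in human tissue at that point. Our pictures cannot settle it either, since cells with weak metabolism can still stain as alive.

I will rest the slices overnight, record each pig's baseline and randomize 4 mm punches from each slice between solutions. After storage at 4 °C, they will spend three hours at 37 °C in the same wells. Triplicates then go into Alamar Blue in warm, phenol-red-free DMEM/F-12 for two hours. For each pig, I will divide the blank-corrected result by the blank-corrected baseline. Whichever recipe consistently retains more goes into the procedure.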